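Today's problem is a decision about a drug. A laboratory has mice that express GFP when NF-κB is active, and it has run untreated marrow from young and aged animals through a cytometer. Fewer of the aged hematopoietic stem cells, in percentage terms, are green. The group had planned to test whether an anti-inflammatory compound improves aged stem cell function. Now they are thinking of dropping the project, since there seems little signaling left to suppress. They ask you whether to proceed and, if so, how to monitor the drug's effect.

A stem cell counts as positive only while it is both bright enough to detect and still a stem cell. Weak chronic signaling can fail the first condition. Strong signaling can fail the second, by driving differentiation. When positives are rare, their fraction is roughly the detectable activation rate divided by the sum of the GFP loss rate and the excess exit rate of activated cells. So the percentage can drop while signaling climbs.

The decision therefore rests on your first step, which is to measure the pathway itself in fresh cells. Assay phospho-p65 at Ser536 in pooled lineage-negative, Sca-1+, c-Kit+ cells, called LSK cells. In stem cells, measure Il6 mRNA and surface IL-6R and TLR4.

Second, score GFP separately in each mouse's CD150+ CD34− LSK stem cells and CD34+ LSK progenitors. A relative shortage in stem cells, confined to aged animals, fits selective exit.

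Third, culture paired LSK aliquots for eight hours with or without 200 ng/ml LPS plus 1 µg/ml Pam3CSK4. Poor induction in aged cells would point to silencing or impaired signaling.

Fourth, sort green and nongreen stem cells at both ages, plate 500 in methylcellulose, and replate 5,000 cells twelve days later. Divide secondary colonies from green cells by those from nongreen cells, and subtract that ratio from one. This is your replating deficit.

Now decide. If endogenous activity is higher with age, the drug's rationale stands, and good induction with a larger aged deficit supports loss of activated cells. Accept a decline only if the endogenous measures fall too. Monitor treatment with those same measures, because a drug that slowed exit might even raise the green percentage.

Remember that the evidence comes from one reporter line and neither explanation is proven. You would need fate tracing to establish exit.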